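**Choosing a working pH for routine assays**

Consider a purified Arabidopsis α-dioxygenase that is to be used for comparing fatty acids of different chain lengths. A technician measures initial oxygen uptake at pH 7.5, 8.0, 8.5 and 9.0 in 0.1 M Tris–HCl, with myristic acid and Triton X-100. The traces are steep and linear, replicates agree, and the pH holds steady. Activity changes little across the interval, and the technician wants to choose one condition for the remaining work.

The plateau can be taken at face value. An α-dioxygenase profile becomes suspect when the assay contains phosphate or certain sulfonate buffers, such as PIPES, whether alone or in a universal mixture. These can depress activity unevenly and distort the curve. Here the only buffer is Tris, which suits these enzymes, so the measurements need no repetition in other buffers. Plot mean rate against pH and adopt pH 8.0, where Tris buffers well and small errors in adjustment will scarcely affect the substrate comparison.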